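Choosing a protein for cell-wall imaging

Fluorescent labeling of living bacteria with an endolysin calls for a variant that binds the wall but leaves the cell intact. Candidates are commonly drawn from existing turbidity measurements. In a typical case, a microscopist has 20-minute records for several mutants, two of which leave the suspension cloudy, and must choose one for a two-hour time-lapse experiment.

A briefly flat record cannot establish that a variant is nonlytic. Some impaired endolysins lag for more than an hour before killing nearly as thoroughly as their parent, which would ruin the imaging. Candidates should be followed at the imaging dose, beside untreated cells, for a minimum of three hours, and any decline followed to completion. A logistic fit to the control-corrected decline gives its depth ΔOD, midpoint t0 and width τ. Lag, t0 − 2τ, and maximal rate, ΔOD/(4τ), are reported separately. Choose a variant that tracks the control throughout, and verify survival by colony counts.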